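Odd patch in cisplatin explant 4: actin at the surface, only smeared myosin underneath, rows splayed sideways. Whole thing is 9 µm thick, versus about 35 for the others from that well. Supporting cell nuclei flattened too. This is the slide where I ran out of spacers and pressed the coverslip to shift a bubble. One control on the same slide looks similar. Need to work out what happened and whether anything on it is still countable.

You almost certainly crushed it when you pressed the coverslip without spacers. Going from about 35 µm to 9 µm, with splayed rows and flattened supporting cell nuclei, fits compression, and cisplatin can't explain the control looking similar. The actin-rich surface probably held together while the softer cell bodies smeared underneath.

The patch isn't countable, because you can't distinguish drug-induced loss from mechanical damage. Bundles alone won't rescue it, since they can outlast dead cells, and spreading distorts counts per length. With the whole explant at 9 µm, you should exclude explant 4 and the similar control. Remounting won't restore them.

Anything else on that slide needs a quick XZ view, ideally with treatment hidden. Keep only pieces with thickness close to properly mounted ones, rounded nuclei, orderly rows and distinct cell bodies, in the same cochlear region you normally count. The exclusions go down as mounting damage, with the same rule applied to every group. The other explants from that well still stand, and if that leaves too few, add cultures to the next dissection.

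Next time, if spacers run out, strips of double-sided tape or coverslip fragments will do. A bubble can stay unless it's over the tissue, in which case float the coverslip off with PBS and remount.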